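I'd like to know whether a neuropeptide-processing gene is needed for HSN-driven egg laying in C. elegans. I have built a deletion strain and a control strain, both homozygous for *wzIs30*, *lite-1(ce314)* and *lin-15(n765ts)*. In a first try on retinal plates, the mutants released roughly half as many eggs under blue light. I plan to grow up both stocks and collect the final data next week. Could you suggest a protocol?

Collect the final data from transgene heterozygotes. Homozygous *wzIs30* disrupts HSN development in some animals, which could mimic weak signaling. Your control cancels this only if both backgrounds are equally susceptible, and your mutant may be more so. The effect on counts has not been measured.

1. Build and genotype mutant and control stocks without the transgene, retaining *lite-1* and *lin-15*.
2. Mate mutant *wzIs30* homozygous males to nontransgenic mutant hermaphrodites. Make the equivalent control cross.
3. Pick YFP-positive late L4 daughters, which must be cross progeny with one copy.
4. Keep them on all-trans retinal for 24 hours, alongside no-retinal controls.
5. Illuminate about 20 per group for 60 seconds, recording eggs, latency and nonresponders.
6. Inspect HSN cell bodies, processes and vulval synapses by YFP in every genotype.

Cross afresh for each experiment, since selfing restores homozygotes. Simply discarding bloated worms can bias the comparison if your deletion causes egg retention. If mutant HSNs still look abnormal with one copy, you cannot attribute the deficit to signaling alone.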